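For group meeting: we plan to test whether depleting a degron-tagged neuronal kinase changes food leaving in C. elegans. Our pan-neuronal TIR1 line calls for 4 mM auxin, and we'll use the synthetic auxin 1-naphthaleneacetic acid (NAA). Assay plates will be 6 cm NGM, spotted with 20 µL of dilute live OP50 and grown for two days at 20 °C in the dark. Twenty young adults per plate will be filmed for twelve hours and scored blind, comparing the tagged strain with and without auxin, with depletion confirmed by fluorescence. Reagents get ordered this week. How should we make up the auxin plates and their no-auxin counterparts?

The usual recipe puts auxin into cooled agar and vehicle into the controls, then seeds both alike. That serves well when bacteria only have to keep worms fed. For us, though, the lawn is the stimulus, and we're asking a small, dilute inoculum to grow for two days on 4 mM of an aromatic weak acid. Millimolar auxin can slow E. coli growth. Worms leave thin lawns more readily, and twenty adults feeding for twelve hours would widen any starting difference. We could get a convincing leaving phenotype with no contribution from the kinase, and neither blinding nor fluorescence would expose it.

Solvent could matter too, since ethanol affects behaviour and can be metabolised, but buying the water-soluble potassium salt removes that issue. It should barely move the pH of buffered NGM, and another 4 mM potassium is small beside what the phosphate already supplies. We also needn't worry much about decay under the camera lights, because NAA is considerably more stable than natural auxin.

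That leaves the possibility that NAA affects the worms directly, or through TIR1 independently of our tag. Comparing only the tagged strain with and without the compound cannot separate this from kinase loss, and even a mild sensory effect could shift leaving over so long a recording.

So we'll order potassium NAA, split one batch of NGM after cooling to about 55 °C, and add filtered aqueous stock to 4 mM in one half and equal water to the other. Our first precaution is to replace growth on the plates with equal 20 µL spots from one washed OP50 suspension, concentrated to the lawn density we want and dried shortly before filming, with peptone omitted from both halves so the lawns cannot grow apart. Our second is to run the untagged TIR1 parent on both plate types. Unequal growth is a risk we haven't measured, but we're reasonably sure this design will make any difference interpretable.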